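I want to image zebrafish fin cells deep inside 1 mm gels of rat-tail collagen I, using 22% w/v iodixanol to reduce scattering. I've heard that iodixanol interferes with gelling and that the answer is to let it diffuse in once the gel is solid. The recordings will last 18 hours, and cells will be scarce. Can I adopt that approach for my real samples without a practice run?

Try it on a spare gel first, because soaking might affect existing fibrils. It is still your best bet: just 3% iodixanol stops cell-free bovine collagen I setting in half an hour at 37°C, and you should assume rat-tail is vulnerable too. Covalent crosslinking is for work needing iodixanol during setting.

Set two gels without iodixanol. Soak one in isotonic iodixanol medium, exchanging it two or three times and allowing roughly an hour to equilibrate. If it holds when tilted as well as the untreated gel throughout 18 hours, confirm cell viability and spreading, then commit your samples.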